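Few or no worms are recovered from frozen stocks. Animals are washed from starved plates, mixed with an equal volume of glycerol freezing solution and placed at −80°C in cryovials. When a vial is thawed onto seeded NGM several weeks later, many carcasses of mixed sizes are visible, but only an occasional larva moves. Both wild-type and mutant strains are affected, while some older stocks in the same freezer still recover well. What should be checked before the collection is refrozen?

Check the stage of the worms first. Freshly starved L1s and L2s survive glycerol freezing well, whereas adults, older larvae and dauers mostly die. Large carcasses are normal even in a good thaw, but mixed sizes with so few survivors suggest that the plates held too few young larvae or had been starved too long. Harvest within about a day of the food running out, when plates are crowded with L1s and some unhatched eggs remain. Two or three such 6 cm plates will supply several vials.

Next, check the cooling rate. Vials placed in an open rack at −80°C cool too quickly, and the aim is about 1°C per minute. Put them in a closed Styrofoam box or a controlled-rate container, starting at room temperature, and leave them overnight before moving them to storage.

The third suspect is the freezing solution, especially if the failures began with a new batch. It should contain 30% glycerol in buffer, giving 15% after mixing. Glycerol is easy to undermeasure because it is viscous, so remake the solution if in doubt. Mix it thoroughly with the worms and resuspend between vials, since they settle quickly.

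The good older stocks argue against a freezer failure or a thawing problem, provided they are stored and thawed alike. To separate the remaining causes, freeze N2 from freshly starved plates and from your usual plates, each with and without insulation, using new solution. Add one insulated vial of freshly starved worms in the old solution. After a few days, thaw each just until melted, tip it beside the lawn, and count moving larvae the next day. A good vial yields dozens to hundreds. If all are poor, try a trehalose and DMSO freezing medium.

Meanwhile, keep every strain growing and save any survivors, since one fertile hermaphrodite can restore a line. When refreezing, thaw a test vial from each batch and confirm that the survivors reproduce before discarding the plates.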